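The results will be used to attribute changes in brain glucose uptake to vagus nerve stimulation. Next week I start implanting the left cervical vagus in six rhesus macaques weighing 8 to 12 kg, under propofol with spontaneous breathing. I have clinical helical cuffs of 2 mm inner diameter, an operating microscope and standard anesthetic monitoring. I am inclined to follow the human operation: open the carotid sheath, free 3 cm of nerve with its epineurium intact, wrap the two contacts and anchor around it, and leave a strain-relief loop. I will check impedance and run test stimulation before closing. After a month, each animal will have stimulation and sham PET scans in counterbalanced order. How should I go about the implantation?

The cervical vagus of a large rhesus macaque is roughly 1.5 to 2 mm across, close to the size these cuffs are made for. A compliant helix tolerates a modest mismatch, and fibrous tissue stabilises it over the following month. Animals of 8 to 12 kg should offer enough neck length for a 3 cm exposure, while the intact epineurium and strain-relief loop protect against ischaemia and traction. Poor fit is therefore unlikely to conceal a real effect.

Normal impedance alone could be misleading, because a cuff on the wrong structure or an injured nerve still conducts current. Test stimulation can show that vagal fibres are recruited, but attributing a brain response also requires knowing what else is recruited. Since the operation comes from another species, could the freed cord contain a second nerve? The sympathetic trunk is the obvious neighbour, and its effects would appear only with the current on, surviving the sham comparison.

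Reasoning only raises this suspicion. What supports it is limited experimental evidence from macaque necks, where the trunk commonly adjoins the vagus and sometimes fuses with it. Leaving the epineurium intact can therefore put both inside the helix. Tracing each nerve under the microscope reveals this, and a missing trunk suggests fusion.

Modify the dissection in all six animals. Find the trunk along the full 3 cm, gently open any shared epineurium without cutting fascicles, and keep the trunk outside every coil. Then check impedance and apply 30-second trains, looking for slowed breathing and treating tachycardia as possible sympathetic capture. Confidence that separation is worthwhile is high, although it cannot guarantee purely vagal stimulation.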